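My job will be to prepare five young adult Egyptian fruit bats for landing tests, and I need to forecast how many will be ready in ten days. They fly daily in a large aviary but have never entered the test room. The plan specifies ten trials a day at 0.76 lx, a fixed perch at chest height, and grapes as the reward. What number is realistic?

Weak flight is the obvious worry with captive bats, but daily aviary exercise takes care of that. I'm less comfortable that day one looks exactly like the final test. Knowing that a trained animal copes with faint cues tells me little about whether an untrained one can learn from them. The trained one brings half the answer with it.

What would my five need to bring? The perch's position, which they would probably pick up by looking across the room. With only 100 dim trials apiece, my honest forecast is few or none. Longer training might work, but by then I'd be tempted to write them off as a poor batch.

Since they can perform at this light level yet may not learn at it, I'll propose starting at about 28 lx. They can explore until they find the grapes, and then I'll vary the releases until each scores 80% on two days in a row. Next comes 0.76 lx, with the perch untouched, until they meet that mark again. I can't promise ten days, but from bats prepared that way I expect about 80% success in the dim tests.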